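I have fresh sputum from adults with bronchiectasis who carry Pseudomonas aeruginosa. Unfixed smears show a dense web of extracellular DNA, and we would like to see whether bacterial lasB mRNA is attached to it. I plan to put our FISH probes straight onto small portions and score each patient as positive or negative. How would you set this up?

Loosen the DNA first, because it shields bound RNA and could make positive patients look negative. Incubate portions with 0, 0.02, 0.05 and 0.1 mg/mL RNase-free DNase I, with magnesium and calcium, for 30 minutes at 37°C, then rinse and hybridise. Pick the lowest dose that lights up still-continuous fibres, probably 0.05–0.1 mg/mL. A few times more can dissolve sputum and erase the signal. Treat all patients' samples and scrambled-probe controls alike. Evidence in sputum is sparse, so keep an undigested portion of each specimen for comparison.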